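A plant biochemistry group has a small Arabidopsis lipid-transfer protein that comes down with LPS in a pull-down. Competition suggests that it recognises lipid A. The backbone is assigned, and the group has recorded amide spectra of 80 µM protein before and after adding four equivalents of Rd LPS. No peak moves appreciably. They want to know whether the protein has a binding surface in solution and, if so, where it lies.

Concluding that there is no site would confuse added ligand with accessible ligand. In fast exchange, a peak averages its free and bound positions, so Δδ = fΔδmax, where f = [L]/(Kd + [L]). Rough LPS such as Rd disperses poorly. If accessible [L] falls far below Kd, the shift approaches zero despite the nominal excess.

The remedy is therefore better dispersal with lipid A retained. Use purified smooth LPS, whose hydrophilic O-antigen provides this, in matched, detergent-free buffer.

Smooth LPS still aggregates, and slow tumbling broadens lines. Hence, begin at 0.1 mg/mL and divide intensities by their LPS-free values before each addition. Domain-wide fading, possible at 0.2–0.5 mg/mL, locates no site. If intensities hold, proceed to 0.8 mg/mL, or towards 2 mg/mL if needed.

Because [L] remains unknown, derive no Kd, and expect small shifts without saturation. Flag values of √(ΔδH² + (0.14ΔδN)²) above twice their standard deviation. Support comes from only one bacterial transport system, so check that the flagged residues cluster on the plant protein.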